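Does a normal result mean a normal amount of activity? I've been reading about Mycobacterium marinum, in which restoring two deleted genes can bring back growth inside amoebae while one product, EsxA, stays invisible on a blot. Growth probably requires only a trace of it.

Worm lamin, which lines the nucleus, tells a similar story. With a few phosphorylation sites removed, it can still wash out in detergent as meiosis starts, yet fail to move inward from the rim. Possibly the remaining phosphorylation meets the lower requirement. In both, what looks intact depends on how much the test asks.

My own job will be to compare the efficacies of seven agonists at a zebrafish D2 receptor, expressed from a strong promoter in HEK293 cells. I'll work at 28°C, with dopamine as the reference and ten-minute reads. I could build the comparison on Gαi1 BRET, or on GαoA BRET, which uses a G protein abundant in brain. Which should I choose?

With so many receptors feeding a sensor, the bar may be low here too. A weak agonist would be my trace of EsxA, and a full curve my normal-looking extraction, so I'd overrate the poorest compounds.

The reading can't tell me which sensor saturates sooner. That comes from mammalian D2, where GαoA can put very weak agonists at 95–100% of dopamine while Gαi1 leaves them partial. Labs' results are mixed, and the fish receptor may differ. I'll choose Gαi1, provisionally expect full curves at GαoA, and pilot aripiprazole against dopamine in both. If even Gαi1 can't separate them, I'll try arrestin recruitment. Any bias claim will rest on comparing dopamine-normalised transduction coefficients, Δlog(τ/KA), between pathways.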